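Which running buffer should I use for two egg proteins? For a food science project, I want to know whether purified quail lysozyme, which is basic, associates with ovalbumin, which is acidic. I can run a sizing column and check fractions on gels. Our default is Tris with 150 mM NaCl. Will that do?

Not by itself, because salt weakens charge-driven binding. Adenovirus C5 hexon and human lactoferrin co-elute at 5 mM NaCl but mostly separate at just 10 mM. Your pair may differ, so compare your default with 20 mM HEPES, 5 mM NaCl, pH 7.2, dialyzing first and running each protein alone too. Abandon low salt if they aggregate.

Look for both proteins in the same fractions, since lysozyme could disappear simply by sticking to resin. Low-salt binding won't establish what happens in an egg. Run both buffers, and confirm any positive without a column before reporting it.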